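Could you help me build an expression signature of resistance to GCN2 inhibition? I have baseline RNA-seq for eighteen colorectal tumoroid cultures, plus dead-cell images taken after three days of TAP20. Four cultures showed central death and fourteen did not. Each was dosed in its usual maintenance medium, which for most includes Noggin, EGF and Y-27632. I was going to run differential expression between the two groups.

Secure the response labels first. Y-27632 can suppress the core death caused by GCN2 inhibition, so your signature could reflect which cultures received that supplement. Relabel those negatives as undetermined. Support for masking is limited and findings vary between labs, so test it in your panel.

1. Form compact spheres for about three days, then give each culture vehicle or TAP20, both with Y-27632 and after washout. Keep the medium rich, because cores become nutrient-limited unaided.
2. Check that withdrawal alone preserves viability, size and compaction.
3. At 72 hours, score core and rim dead-cell signal as integrated density − (area × mean background), against the matching vehicle. Confirm apoptosis with cleaved caspase-3.
4. For persistent negatives, verify that TAP20 blocks starvation-induced ATF4. Glutamine restriction is only exploratory, as labs disagree on whether inhibition then kills or protects.
5. Genotype TP53, since killing seems to require it to function.

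Then run differential expression using the labels obtained without Y-27632. Account for TP53 status, or you may simply recover a signature of p53 loss.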